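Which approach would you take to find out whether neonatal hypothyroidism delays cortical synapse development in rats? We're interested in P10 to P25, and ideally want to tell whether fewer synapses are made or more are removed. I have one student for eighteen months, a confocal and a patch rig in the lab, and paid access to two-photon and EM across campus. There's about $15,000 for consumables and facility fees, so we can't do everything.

I would run a confocal and patch clamp time course in one area and layer, such as barrel cortex layer 2/3. It will establish a delay, although only repeated imaging directly separates formation from removal.

- Give dams 0.02% methimazole in drinking water from late gestation, and confirm low pup T4. Use six to eight litters per group, treating litter as the unit.

- Take one pup per litter at P10, P15, P20 and P25, plus P40 to distinguish delay from lasting deficit. Count apposed VGLUT1 and Homer1 puncta blind, correcting for neuronal density because hypothyroid cortex can be more tightly packed.

- Record miniature EPSCs in littermates at P15 and P25, with biocytin in the pipette to get spine counts from the same cells.

Allow roughly $10,000 and twelve months, checking cage charges first. A slower rise would suggest reduced formation but cannot exclude faster loss, so spend the remainder on two-photon time-lapse of dye-filled dendrites in acute slices at the most affected age. That captures spine gains and losses over an hour or two.

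Chronic in vivo imaging is better if a neighboring lab already does windows in rat pups, but learning it in growth-stunted animals could consume the project. If you go that way, follow spines, since young presynaptic puncta can move between daily sessions and be miscounted as losses and gains. Reserve EM for one age if puncta and physiology disagree.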